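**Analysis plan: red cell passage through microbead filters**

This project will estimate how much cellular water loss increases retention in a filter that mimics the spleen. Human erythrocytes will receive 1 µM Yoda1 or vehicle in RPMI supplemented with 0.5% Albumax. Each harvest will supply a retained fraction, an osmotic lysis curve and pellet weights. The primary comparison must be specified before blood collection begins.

We will base the primary comparison on 6- and 24-hour harvests, calculating treated minus vehicle retention within donors. Dehydration in this medium takes approximately 6 hours to become detectable, so earlier filtration would test essentially normally hydrated cells. Harvests at 0.5 and 3 hours, when lysis curves should coincide, will assess other drug effects. Thirty minutes of treatment in saline containing 2 mM calcium will verify drug activity. Because support for this schedule is sparse, we will label cells dehydrated only where half-lysis tonicity and pellet water both fall below vehicle.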